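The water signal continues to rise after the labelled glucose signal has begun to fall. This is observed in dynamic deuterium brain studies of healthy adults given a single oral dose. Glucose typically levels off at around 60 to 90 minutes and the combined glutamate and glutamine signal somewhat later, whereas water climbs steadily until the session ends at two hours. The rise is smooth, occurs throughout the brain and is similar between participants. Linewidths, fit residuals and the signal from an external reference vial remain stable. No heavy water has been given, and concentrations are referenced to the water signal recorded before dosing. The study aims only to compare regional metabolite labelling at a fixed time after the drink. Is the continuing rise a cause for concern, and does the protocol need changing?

No, the rise is expected, and the protocol does not need changing. Deuterium passes from glucose into water during glycolysis and the TCA cycle, and labelled water made elsewhere in the body reaches the brain through the blood. Body water turns over with a half-life of roughly 7 to 10 days, so the label keeps accumulating after glucose has peaked. Your stable reference vial, linewidths and residuals also argue against instrumental drift.

For the regional comparison:

- Keep using the water signal from before dosing as the reference. Later water signals would make the metabolite concentrations read too low.
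- Keep the acquisition window consistent relative to the drink. Around 90 to 120 minutes suits glutamate and glutamine, because their signal is then strong and changing slowly.
- Avoid interpreting the water rise as a measure of local metabolism, since much of it comes from outside the brain.

If anyone returns within a few weeks, their baseline water may still be enriched. Either allow about four to six weeks between doses or account for the residual enrichment before assuming natural abundance.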